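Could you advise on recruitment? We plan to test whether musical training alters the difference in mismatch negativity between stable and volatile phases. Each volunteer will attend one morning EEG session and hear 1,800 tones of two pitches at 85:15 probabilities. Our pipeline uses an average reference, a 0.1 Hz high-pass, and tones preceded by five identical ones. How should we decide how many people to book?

Before counting people, look at what each contributes: one subtraction taken from another, using only a fraction of the recording. Errors accumulate through subtraction while the signal usually shrinks, so a selection that serves a basic effect well can make a derived score unreliable.

Your five-tone criterion leaves at most about 60 deviants per phase, even before you reject blinks, and your filter lets drift through. A sample sized for the mismatch negativity itself could easily miss its phase dependence, let alone a training effect on that. You might conclude that musicians adapt like everyone else without having measured it well enough to tell.

Change the primary rule to two identical predecessors before sizing the study, and take third tones as standards. Expect roughly 115 deviants per phase. Count what your sequences really provide, allow for rejection, and compute each person's error as σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), using pilot single-trial noise for σ. Combine that with true variation between people, and recruit for the smallest training effect you would care about under the two-tone rule.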